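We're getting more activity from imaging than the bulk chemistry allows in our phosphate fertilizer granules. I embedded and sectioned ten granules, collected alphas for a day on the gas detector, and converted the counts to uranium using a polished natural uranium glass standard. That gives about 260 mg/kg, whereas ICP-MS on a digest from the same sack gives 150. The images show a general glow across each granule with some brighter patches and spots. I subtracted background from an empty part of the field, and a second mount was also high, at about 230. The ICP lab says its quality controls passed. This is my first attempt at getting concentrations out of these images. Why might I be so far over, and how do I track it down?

My best bet is that both measurements are right and you are counting uranium's daughters as uranium. Glass standards are usually made with chemically purified uranium ("natural" describes the isotope ratio), so they emit about two alphas per U-238 decay, compared with eight for the full chain. In phosphoric acid production, most radium and polonium go into the gypsum, while much of the Th-230 follows uranium into the fertilizer. That makes three alphas against two, turning 150 mg/kg into an apparent 225, close to your results. Superphosphates also retain radium and its daughters.

Check the glass certificate and fertilizer type first, then ask for uranium and thorium isotopes by alpha spectrometry, ideally with Po-210. Your 150 mg/kg corresponds to about 1.9 Bq/g of U-238, so similar Th-230 activity would explain most of the gap. Gamma spectrometry after sealing a sample for three to four weeks will give Ra-226, but is poor for Th-230.

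Next comes calibration. Alpha yield depends on the range in each material, so a glass rich in heavy elements needs a stopping power correction. Use identical thresholds, compare counts per unit area, and check whether the certificate quotes uranium or its oxide. Also measure a blank resin mount, since empty field misses counts caused by the mount itself, including spurious spots at pores.

Sampling is less likely with two high mounts, but calculate each granule separately to see whether one or two dominate. Ask whether the digest left a residue, too, because routine controls can pass despite incomplete dissolution. If the daughters fall short, have some imaged granules totally digested or analyzed by laser ablation ICP-MS.

Meanwhile, report the maps as alpha emission or equivalent uranium. For concentrations, calibrate against a pressed pellet of the same fertilizer analyzed by ICP-MS, remembering that bright patches may still mark daughter enrichment.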